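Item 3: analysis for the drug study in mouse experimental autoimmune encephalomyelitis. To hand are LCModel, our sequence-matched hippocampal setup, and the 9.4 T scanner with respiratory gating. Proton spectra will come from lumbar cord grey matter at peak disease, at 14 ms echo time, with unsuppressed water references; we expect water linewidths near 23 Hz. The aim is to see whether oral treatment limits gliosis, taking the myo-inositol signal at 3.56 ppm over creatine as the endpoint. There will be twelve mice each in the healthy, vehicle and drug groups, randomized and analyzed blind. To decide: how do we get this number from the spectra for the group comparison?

The hippocampal setup matches the sequence, so its simulated metabolite patterns should remain valid at 14 ms. Gating limits respiratory artifacts, and randomization and blinding protect the comparison. But does the signal at 3.56 ppm mean the same thing in the cord?

In hippocampus, myo-inositol greatly exceeds glycine, whose singlet lies at about 3.55 ppm, and lines are usually narrow. Omitting or constraining glycine there costs little. In lumbar grey matter, glycine is a major inhibitory transmitter and is several times more abundant. At 9.4 T, the two positions are about 4 Hz apart, well inside a 23 Hz linewidth. A fit without glycine would assign much of its signal to myo-inositol and could still look convincing.

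Would that error cancel between groups? Only if glycine stayed constant, which cannot be assumed when disease affects spinal neurons and treatment may protect them. Falling glycine could conceal rising myo-inositol, and preserved glycine could conceal a drug benefit. Twelve mice per group will not average away such a bias.

Can the two be separated at all? Myo-inositol also has resonances near 3.27, 3.61 and 4.05 ppm, which glycine lacks, and the short echo time preserves them. LCModel can use that whole pattern, although broad lines and neighboring signals may leave the estimates strongly correlated. Creatine is a further risk, since it may change with inflammation, but the water references allow that to be examined, bearing in mind that edema affects water too.

Fit the full spectrum with both myo-inositol and a freely varying glycine component in the sequence-matched basis, and use fitted myo-inositol over total creatine. Before unblinding, fit simulated spectra at the cord's linewidth and noise, varying the two metabolites independently. If changes in glycine barely move the myo-inositol estimate, keep that endpoint. Otherwise, report their sum over creatine and state that it cannot by itself establish reduced gliosis. Also compare water-referenced creatine across groups, and if it shifts, present both normalizations and claim a treatment effect only where they agree.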